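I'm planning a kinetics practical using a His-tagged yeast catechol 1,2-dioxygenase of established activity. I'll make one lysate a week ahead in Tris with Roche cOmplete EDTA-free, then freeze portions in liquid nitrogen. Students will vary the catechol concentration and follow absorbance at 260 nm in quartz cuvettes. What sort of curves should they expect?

Cuvettes that block ultraviolet light are the familiar classroom trap, but yours are quartz. What catches my eye is that every portion undergoes the same conventional processing before anyone measures it. If that ruins a fragile activity, all the replicates agree and all are too low. Thus the heat used to end a pepsin digestion of lactoferrin can sap the product's antibacterial power, possibly by aggregating active components, without replicates revealing anything amiss.

In your class the temperature shock is freezing, which can wipe out this enzyme's activity. Expect nearly flat lines, with little to fit.

Skipping the freezer alone may not help, because cOmplete EDTA-free can independently take away over 90% of the activity. This is an unexplained property of one yeast enzyme, so rehearse with yours. Lyse fresh cells cold at pH 7.5 without cocktail or EDTA, and check the rate with 0.5 mM catechol before trying iron supplements. On the day, make the lysate that way just before class and hand it out unfrozen.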